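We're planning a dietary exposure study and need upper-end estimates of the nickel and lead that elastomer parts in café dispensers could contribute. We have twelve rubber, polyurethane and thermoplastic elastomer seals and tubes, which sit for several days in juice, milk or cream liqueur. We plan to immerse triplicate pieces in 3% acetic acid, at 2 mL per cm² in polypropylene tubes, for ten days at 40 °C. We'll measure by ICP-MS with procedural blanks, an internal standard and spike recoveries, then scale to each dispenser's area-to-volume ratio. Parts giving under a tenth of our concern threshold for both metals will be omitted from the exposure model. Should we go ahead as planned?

Omitting a part is justified only if the test releases at least roughly as much metal as service would. Ten days at 40 °C is conservative for several days at chilled or room temperature. Blanks, an internal standard and spike recoveries cover contamination and analytical bias, while area-to-volume scaling handles geometry. Acetic acid is also a reasonable stand-in for juice and readily dissolves many accessible metal salts and oxides.

Milk and cream liqueur, however, bring fat and, in the liqueur, ethanol. These can penetrate and swell elastomers and extract plasticizers and other additives that aqueous acid barely reaches. The chemical form of the metal then matters. Some rubbers contain nickel dibutyldithiocarbamate as an antidegradant, and lead can occur as organic salts or soaps. Such compounds are poorly soluble in water and may migrate into a fatty or alcoholic drink much more readily than into dilute acid. Whether these twelve parts contain them is unknown, so acid cannot be assumed to be the worst case.

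The tenfold margin does not settle this, because partitioning of a lipophilic additive can differ by orders of magnitude between water and fat. Good spike recoveries do not help either, since they show only that metal already in solution is measured correctly. A part could therefore give a clean, reproducible low result and still contribute appreciably in use.

As planned, the screen risks excluding real sources from an estimate meant to be an upper bound. Keep the acid test for juice contact, but test parts used with milk or cream liqueur in those drinks, under the longest and warmest realistic service conditions. Digest the whole liquid, including its fat, before ICP-MS, alongside drink blanks incubated without a part. Omit a part only if both metals fall below the cutoff in every medium relevant to its use.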